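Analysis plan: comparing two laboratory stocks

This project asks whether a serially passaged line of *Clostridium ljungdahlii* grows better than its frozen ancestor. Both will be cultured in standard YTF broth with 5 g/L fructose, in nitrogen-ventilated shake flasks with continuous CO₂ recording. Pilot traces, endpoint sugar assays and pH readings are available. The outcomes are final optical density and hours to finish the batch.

The primary comparison will use YTF plus 8 mg/L ammonium iron(II) sulfate hexahydrate, which provides 20 µM iron. Without it, iron shortage can cost over a third of the biomass and double the duration. The lines could then tie simply because they share an iron supply, despite tight replicates and complete fructose use.

Before comparing outcomes, we will do the following.

1. We will divide each line's preculture between plain and supplemented flasks, with sugar-free controls to identify peaks due to complex ingredients.
2. Wherever the CO₂ rate levels off, we will assay fructose. Remaining sugar points to another limitation, and a concurrent pH decline does not identify its cause.
3. We will accept endpoints once the rate rises up to sugar exhaustion and then collapses. A persistent plateau will prompt an iron titration, other single nutrients, and finally pH and product tests.

Support for this dose comes from only one strain and single ingredient lots, so both lines must pass. We will then estimate their differences at identical iron concentration.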